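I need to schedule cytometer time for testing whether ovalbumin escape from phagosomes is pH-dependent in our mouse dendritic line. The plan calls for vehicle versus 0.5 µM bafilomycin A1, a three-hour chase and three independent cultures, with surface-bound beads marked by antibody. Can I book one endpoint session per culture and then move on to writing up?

Beads stuck outside the cells are what everyone will ask about, but the antibody lets me gate those out.

What the schedule lacks is any moment when I see how completely the block works. Inhibition is a matter of degree, and a responsive process can run on what is left. CK-666 comes to mind: cells given this actin-branching inhibitor retain many branches, possibly because of serum in the medium, so its target gets too little credit.

Here it is acidity that could be undersold. Bafilomycin at our dose can leave a small pH drop, with escape continuing where ammonium chloride would abolish it. Three tidy endpoints might then have me writing "pH-independent" when I had shown only that strong acidification is unnecessary. Labs don't agree on how much this happens, so I need our own measurement.

I'll book a pilot first, with readings at the start and across all three hours. It will use ovalbumin-coated pHrodo beads, and because the cells must be read live and chilled straight after staining, I need the instrument for the whole chase. I'll compare each treatment with its initial signal, calibrate with ionophores, and find the smallest ammonium chloride dose that stops the rise without harming the reporter. Then I'll book the three main sessions, each with vehicle, bafilomycin and continuous ammonium chloride.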